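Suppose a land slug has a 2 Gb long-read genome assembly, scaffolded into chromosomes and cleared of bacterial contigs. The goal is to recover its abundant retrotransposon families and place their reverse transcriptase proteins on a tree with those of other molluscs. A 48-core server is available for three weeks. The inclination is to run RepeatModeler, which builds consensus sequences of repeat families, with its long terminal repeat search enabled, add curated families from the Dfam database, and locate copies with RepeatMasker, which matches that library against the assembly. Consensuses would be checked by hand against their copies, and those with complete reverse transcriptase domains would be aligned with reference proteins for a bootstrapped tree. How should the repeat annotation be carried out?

Slug repeats are likely to be poorly represented in Dfam, and retrotransposon DNA diverges quickly enough that distant families often fail to match. Masking with curated families alone would therefore miss much of this genome. Here RepeatModeler builds the library from the slug's own sequence, so families unique to its lineage can be found without any known relative.

RepeatModeler samples the assembly for its main discovery rounds, which makes me check coverage. A few hundred megabases is roughly a fifth of 2 Gb, so a family with a thousand copies should contribute around two hundred, plenty for a consensus. Rare families could slip through, but the goal concerns abundant ones, and the long terminal repeat search adds a separate route to intact elements. Sampling also keeps the computation manageable. I would expect several days to a week or so for discovery on 48 cores and a few more days for masking, which fits within three weeks.

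The copies themselves have been decaying since they inserted, collecting stops and frameshifts, and many elements without long terminal repeats were truncated on arrival. Individual copies would often translate badly. Their later mutations are largely independent, however, so a consensus tends to recover the working ancestral sequence. Automated consensuses can still be fragmentary or join unrelated elements, but checking them against their copies and requiring complete reverse transcriptase domains addresses that. Very old families may remain unrecoverable, which does not invalidate the placement of the others.

For the tree, repeated substitutions over molluscan history would obscure nucleotide relationships. Aligning the conserved protein domain preserves much more signal, and bootstrapping will indicate which branches are weakly resolved.

I see no substantial reason to change the proposed annotation, and I expect it to work. Run RepeatModeler with the long terminal repeat search, add the curated Dfam families, locate copies with RepeatMasker, and take the hand-checked consensuses with complete domains into the bootstrapped protein tree.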